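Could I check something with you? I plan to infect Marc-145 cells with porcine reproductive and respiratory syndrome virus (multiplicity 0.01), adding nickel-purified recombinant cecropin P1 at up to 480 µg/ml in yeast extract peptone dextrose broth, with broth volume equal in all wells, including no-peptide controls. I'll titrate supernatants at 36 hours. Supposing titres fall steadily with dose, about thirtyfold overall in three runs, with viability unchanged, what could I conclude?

Yeast broth could itself affect viral replication by diluting the medium or supplying nutrients and yeast components. However, every well receives the same volume, so any such effect is shared with the controls. It could shift the baseline titre, but cannot by itself produce a thirtyfold decline that follows peptide dose.

A membrane-active peptide at 480 µg/ml could also lower yield by harming the cells. Explaining a loss of about 97% that way would require substantial injury, which is unlikely with unchanged viability at the same doses and exposure time.

Material carried over from nickel purification, chiefly imidazole, would rise with dose. It would probably need to reach millimolar levels to matter, which is unlikely after ordinary desalting. If the eluate was used directly, a matched elution-buffer control would address it.

The reasonable conclusion is that the recombinant cecropin P1 preparation reproducibly and dose-dependently reduces infectious virus yield in Marc-145 cells, by about 1.5 log at 36 hours, without detectable cytotoxicity. Because multiplicity 0.01 allows several rounds of infection, the figure is cumulative and does not distinguish virion inactivation from effects on entry, replication or release. Nor does it establish efficacy in pig macrophages or pigs.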